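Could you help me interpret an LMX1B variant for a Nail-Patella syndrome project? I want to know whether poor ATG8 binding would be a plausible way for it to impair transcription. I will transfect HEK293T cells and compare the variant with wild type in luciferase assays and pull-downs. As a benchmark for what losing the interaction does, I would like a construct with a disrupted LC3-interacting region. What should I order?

Most people would order alanines at motif positions 0 (the aromatic residue) and +3, then check LC3B. In overexpressed LMX1B, that mutant binds LC3B weakly but transcribes and binds four of six paralogs about normally, so it could mislead you into dismissing your mechanism.

Also order the −1 through +8 deletion, which weakens binding to all six. It lowers reporter activity, probably through that loss, although direct damage remains possible. Pull down both constructs, your variant and wild type with every paralog. Once your blots confirm its broad loss of binding, use the deletion as your benchmark.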